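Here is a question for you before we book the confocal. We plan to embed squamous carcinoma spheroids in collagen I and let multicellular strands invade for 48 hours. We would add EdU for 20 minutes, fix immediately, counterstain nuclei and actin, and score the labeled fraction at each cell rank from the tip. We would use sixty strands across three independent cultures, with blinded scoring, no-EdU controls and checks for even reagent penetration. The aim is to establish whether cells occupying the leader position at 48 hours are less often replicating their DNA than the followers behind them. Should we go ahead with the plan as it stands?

The claim to be tested is that cells at the tip at 48 hours are less often in S phase than those behind them. A 20-minute EdU pulse followed by immediate fixation measures almost exactly that.

The most obvious way for the result to mislead is leader exchange, since a cell could replicate its DNA at the rear and then move forward. However, carcinoma cells in collagen typically move a fraction of a cell length in 20 minutes, so few will change rank during labeling. Earlier exchanges would matter for a claim that leading suppresses replication, or that leaders divide less over the whole invasion. The stated aim concerns only the current occupants of the position, and holds however they arrived there.

A staining gradient could also imitate a difference between ranks. Penetration is being checked, though, and tips are generally the most accessible cells, so poor access would tend to reduce follower labeling, opposing the proposed effect. The same direction applies to nutrient limitation near the spheroid body. The no-EdU controls address background, while nuclear and actin staining in confocal stacks, scored blind, should allow the tip cell to be assigned without systematic bias.

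That leaves sample size, because sixty strands supply only sixty leaders. For illustration, if 35% of 240 followers and 15% of leaders were labeled, the 20-point difference would have a standard error of about 5.5 points, somewhat more if the effect varies between cultures. A substantial deficit should therefore be visible, and the three cultures will show whether it recurs. A difference of a few points would remain unresolved, which limits the interpretation of a null result without undermining a positive one.

None of these concerns poses much risk of a false answer to the question as framed. The confocal can be booked and the experiment run as planned.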